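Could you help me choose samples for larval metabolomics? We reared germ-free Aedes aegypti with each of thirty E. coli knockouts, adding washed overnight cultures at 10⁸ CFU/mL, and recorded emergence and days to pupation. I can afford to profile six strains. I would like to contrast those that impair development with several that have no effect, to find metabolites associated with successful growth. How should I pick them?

Hold the metabolomics budget until you have reclassified all thirty strains from a low inoculum. Your "no effect" group may contain seriously defective mutants, which would blur the contrast. At 10⁸ CFU/mL, larvae probably get enough nutrition from digesting the added cells to conceal a missing pathway. Washing leaves those internal nutrients in place.

First, find the lowest dose at which wild type reliably supports development, trying 10³, 10⁴, 10⁶ and 10⁸ CFU/mL with axenic controls. Plan on 10³, provided your strains multiply in the water.

Next, run every strain at that dose and at 10⁸ on equal food, plating the inocula. Follow CFU in water and washed larvae, including fourth instars. Compare emergence using a binomial mixed model with random effects for experiment and any shared flask.

Finally, choose impaired strains with normal counts and successful complementation, and comparators that behave normally at the low dose. Collect your samples at that dose too. Masking is documented for very few mutants, so let your paired doses show its extent here.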